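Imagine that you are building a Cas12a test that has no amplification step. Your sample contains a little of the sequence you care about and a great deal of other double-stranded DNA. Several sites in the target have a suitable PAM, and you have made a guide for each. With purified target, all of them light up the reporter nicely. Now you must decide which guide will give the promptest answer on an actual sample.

Think of the search as a bus journey. Your delay depends on how many stops there are and how long each lasts. Cas12a stops where a PAM adjoins a seed match, and counting those decoys tells you only the number of stops. Give two guides equally many, and one may be slowed by about half again while the other takes several times as long.

So look at the seed itself, meaning the eight spacer bases nearest the PAM, as written in the guide RNA. Count A and G, and aim for five or more. Among seeds that pass, prefer low GC. Steer away from pyrimidine-rich seeds, above all those full of uracil. GC-rich pairing may prolong the stops, although that explanation is unproven.

This is a rule of thumb from limited AsCas12a work, so check it. Run triplicates with and without your working background, subtract no-target controls, and find when fluorescence reaches half its plateau. Dividing the half-time with background by the half-time without it gives the slowdown. For speed, choose the shortest half-time with background, because your clean-buffer champion can be overtaken.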